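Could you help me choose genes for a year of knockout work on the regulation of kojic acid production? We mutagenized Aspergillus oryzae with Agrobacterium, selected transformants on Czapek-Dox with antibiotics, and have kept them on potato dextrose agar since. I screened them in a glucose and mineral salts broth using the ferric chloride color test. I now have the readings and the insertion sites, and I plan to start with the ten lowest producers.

First check whether those ten are auxotrophs. Czapek-Dox selection can recover mutants unable to grow there alone, perhaps fed by bacteria and untransformed hyphae, though that explanation is untested. They would starve in your broth and crowd your shortlist.

Purify each hit from one spore on rich agar and confirm it is bacteria-free. Spot equal numbers of washed spores, well apart, on rich, antibiotic-free Czapek-Dox and screening media, including the parent. Compare after a week, then supplement poor growers. If a nutrient restores both biomass and kojic acid, lower that gene's priority.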